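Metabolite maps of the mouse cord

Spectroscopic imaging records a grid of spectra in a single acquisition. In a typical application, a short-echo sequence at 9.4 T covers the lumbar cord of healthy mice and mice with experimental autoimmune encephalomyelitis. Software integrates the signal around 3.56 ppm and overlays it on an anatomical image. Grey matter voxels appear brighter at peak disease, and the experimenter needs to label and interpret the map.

An integrated map displays everything within its frequency window. Here that includes myo-inositol and glycine, and glycine appears to predominate in lumbar grey matter. The brightening is thus more likely to be glycine, and it cannot stand in for astrocyte or microglial staining.

Replace integration with voxelwise fitting out to 4.2 ppm, using a basis simulated for the sequence that contains both compounds from the outset. Compare voxels of similar grey matter content. Mask those with water linewidths above about 28 Hz, and mask each estimate whose Cramér-Rao bound exceeds about 15%. The myo-inositol map may end up largely blank, which leaves its change unknown. State how many animals contribute per group, and check creatine against water before normalising.

The underlying evidence is sparse, and glycine dominance should not be presumed in white matter. For confirmation, see whether including glycine improves residuals at 3.45–3.65 ppm in cord but not hippocampus, and whether the peak persists near a 30 ms echo time, using phantoms for reference. Label an increase as myo-inositol only when its other resonances also grow.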